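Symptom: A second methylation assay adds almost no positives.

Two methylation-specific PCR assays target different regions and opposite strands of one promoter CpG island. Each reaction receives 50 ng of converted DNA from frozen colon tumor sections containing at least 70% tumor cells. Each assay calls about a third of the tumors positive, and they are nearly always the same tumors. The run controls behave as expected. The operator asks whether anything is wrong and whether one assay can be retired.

Matching calls arise when methylation spans an island and both reactions receive plenty of tumor template. Each assay then reports the same underlying state.

A second assay can add many positives when DNA is scarce and fragmented, as in urine. There, different regions and converted strands are separate templates, and a few tumor copies may reach one assay while missing the other. Combined detection in that setting is forecast from independence with a modest discount.

Here, each reaction receives 50 ng from tissue that is mostly tumor. That represents roughly 15,000 copies of each target before allowing for damage. Even if only a tenth are amplifiable, around a thousand tumor templates remain. Chance dropout is negligible, so the agreement is expected and an independence forecast would overstate the gain. Proceed with ordinary assay selection.

1. Record the passing methylated, unmethylated, no-template and conversion controls, and confirm that each specimen's reference reaction amplified. These guard against contamination, incomplete conversion and failed input.

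2. Tabulate the paired calls as positive in both, positive in the first only, positive in the second only, or negative in both. This shows directly what retiring either assay would lose.

3. Repeat the few discordant specimens. A reproducible difference may reflect patchy methylation or primer behavior, and bisulfite sequencing can help resolve it if the call matters.

4. Keep the assay with the cleaner background in normal tissue and the better reproducibility. Favor an established region if one has been validated for your purpose.

5. Report the island once, using that assay's validated cutoff. If it feeds a panel score, confirm that the threshold still meets your target specificity.

Nothing needs repair, and one assay is sufficient for these specimens. Revisit the choice if the test moves to material containing very little tumor DNA.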